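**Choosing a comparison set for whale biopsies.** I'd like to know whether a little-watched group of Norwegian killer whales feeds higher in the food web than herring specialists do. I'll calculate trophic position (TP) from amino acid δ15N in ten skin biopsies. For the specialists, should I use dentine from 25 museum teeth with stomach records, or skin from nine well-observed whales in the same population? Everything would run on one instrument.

**Accepted answer:** With the teeth, your groups would differ in material as well as in possible diet. Calibration errors largely cancel between like samples, but between unlike ones they can remain and pass for a biological effect.

Dentine and skin needn't share a scale, and limited evidence suggests that dentine estimates can even put mammal-eaters below fish-eaters. Your contrast could be inflated, erased or reversed, and you couldn't tell which.

Take the nine skin samples. Skip the customary glutamic acid–phenylalanine equation, which falls about two levels short in killer whales, and use proline: TP = 1 + (Pro − Phe − 3.1)/4.5. It gives plausible figures for Norwegian skin, though other labs' datasets only partly bear it out and it can misrank species. Check your specialists first. With herring at 2.7 they should be around 3.7, although half a level higher wouldn't be surprising. If they miss badly, don't trust the estimates.

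Should the two groups look alike, threonine won't settle it. Cluster the multi-amino-acid profiles of all nineteen skins, and see whether your ten fall among the known herring-eaters.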